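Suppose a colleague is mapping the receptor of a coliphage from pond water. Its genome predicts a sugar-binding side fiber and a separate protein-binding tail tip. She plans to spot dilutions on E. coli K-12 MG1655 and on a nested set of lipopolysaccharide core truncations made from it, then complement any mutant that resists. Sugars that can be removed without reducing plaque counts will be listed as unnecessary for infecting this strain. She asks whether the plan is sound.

Her plan is sound. A truncation panel can mislead when the parent is smooth, meaning that it carries O-antigen. Shortening the core then strips off the O-antigen too, which can uncover a protein receptor and let a phage bypass a sugar it needs on the parent. Gifsy-1 does this on Salmonella Typhimurium, and her phage's two binding proteins might bring that case to mind.

Her parent, however, is MG1655, which makes no O-antigen. The parent and all its mutants are already rough, so no truncation can remove an O-antigen barrier. The parent itself is the complete-core rough comparison, and she has no need to build extra strains to separate two changes.

She should divide the titre on each mutant by the titre on MG1655. A ratio near one means that the missing sugars are unnecessary for plaquing in this background. If a mutant resists and complementation restores plaques, infection needs that part of the core. She should run the panel as planned and report the result for K-12.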